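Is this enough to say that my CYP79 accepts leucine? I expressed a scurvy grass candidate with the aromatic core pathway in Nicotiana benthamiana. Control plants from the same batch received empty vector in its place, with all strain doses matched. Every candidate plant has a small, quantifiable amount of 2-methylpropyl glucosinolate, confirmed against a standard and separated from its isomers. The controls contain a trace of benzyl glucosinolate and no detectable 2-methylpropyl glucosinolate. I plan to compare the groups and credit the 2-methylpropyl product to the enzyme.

Look first at the control for the particular compound you are claiming. Yours has no detectable 2-methylpropyl glucosinolate, so your ordinary comparison is right.

Trouble arises in this assay when leaves without a CYP79 already make the product. An active CYP79 can suppress that host production, and subtracting the control then removes an amount that may no longer be there. For small signals, one needs an additional active enzyme of different specificity and a range for the attributed amount. You have no measurable background to lose. With candidate mean M and control mean B, the range from max(0, M − B) to M narrows to essentially M, within your detection limit.

You can go ahead as follows.

1. Confirm that the detection and quantification limits apply to leaf extract, and that internal standard recovery is similar in both groups. This makes the empty control meaningful.

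2. Calculate 2-methylpropyl glucosinolate in nmol/g fresh weight for each plant, and give the mean, spread and number of independent plants.

3. Show the control beside it as not detected, with the limit stated. Check that the candidate's confidence interval lies above that limit.

4. Credit the measured amount to the candidate, on the usual assumption that it does not stimulate the host's own production. You do not need another CYP79 control to interpret this peak.

5. Write that the result supports leucine use in N. benthamiana with the aromatic core pathway. It does not establish what the gene does in scurvy grass.

The benzyl trace concerns phenylalanine and has no bearing on your leucine claim. Keep the empty-vector plants in future batches, because 2-methylpropyl background does sometimes appear. If you later want to rank or exclude substrates, add the aliphatic core pathway as well. For the question you asked, the present design is sufficient.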